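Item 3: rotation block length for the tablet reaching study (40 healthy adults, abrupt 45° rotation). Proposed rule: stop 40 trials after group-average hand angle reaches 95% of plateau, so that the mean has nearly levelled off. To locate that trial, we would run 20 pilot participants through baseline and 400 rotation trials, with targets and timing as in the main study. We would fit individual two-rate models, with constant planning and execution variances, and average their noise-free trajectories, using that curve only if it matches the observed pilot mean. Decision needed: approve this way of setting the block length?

The stopping rule concerns the group-average hand angle, so the pilot needs to estimate the expected group trajectory. Removing noise would be misleading if the rule concerned when each participant first crossed a threshold, because fluctuations alter crossing times. It would also matter if noise shifted the mean itself. In the standard two-rate model, however, both states update linearly through retention and error correction. Zero-mean planning and execution noise of constant variance spreads the trajectories without changing their expectation, so each noise-free trajectory is that participant's expected learning curve under the fitted parameters.

The order of averaging is also correct. A curve generated from average parameters need not equal the average curve, since learning depends nonlinearly on those parameters. Averaging individual trajectories avoids that error and preserves the contribution of slow learners to the late rise.

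An abrupt 45° rotation invites explicit aiming, including sudden changes of strategy that a two-rate model may describe poorly, and the fast and slow parameters can be hard to separate using acquisition data alone. Those would be serious concerns if the parameters were being interpreted as mechanisms. Here the fits only provide a smooth curve, and the requirement that it match the observed pilot mean already guards against a consequential misfit.

Four hundred trials should ordinarily give a long stretch of nearly level performance from which to judge the plateau, and any substantial continuing rise would be visible in that same comparison. Matching the targets and timing removes the main reasons for learning rates to differ between pilot and main study. Twenty participants leave some uncertainty in the crossing trial, especially because the curve is shallow there, but that shallowness also means that a moderate error in trial number changes hand angle very little. The extra 40 trials add margin. Some individuals may still be improving at the end, which is compatible with a goal stated for the mean.

The method for setting the block length should be approved as proposed.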